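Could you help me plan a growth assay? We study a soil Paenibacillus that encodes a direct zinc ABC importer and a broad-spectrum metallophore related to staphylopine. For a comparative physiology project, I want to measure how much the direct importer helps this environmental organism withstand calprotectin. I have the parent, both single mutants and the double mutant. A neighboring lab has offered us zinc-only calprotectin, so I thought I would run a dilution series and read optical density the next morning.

A quick result with that variant could credit the importer with a role it does not have against native calprotectin. The variant leaves manganese and ferrous iron available, and these appear to interfere with zinc uptake by broad-spectrum metallophores. Cells can then depend more on direct import, even though the protein holds half as much zinc. Support for this is thin and comes from Staphylococcus aureus, so treat it as a possibility to test in your organism.

1. Obtain wild-type calprotectin for the main measurement. If you can run only one series, run this one.
2. Fix the background metals. Try 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added manganese and zinc, and confirm that your isolate grows in it. Adding plenty of manganese to make the test specific for zinc could bring the same trouble back.
3. Find doses that take the parent from uninhibited to strongly inhibited. Run replicate cultures across them, with blanks and protein-free controls.
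4. Subtract the blanks and compute R = (OD with protein)/(OD without) for each strain. Give the defect as 1 − R(mutant)/R(parent), never pooling proteins or doses.
5. If the importer mutant looks normal, consult your other two mutants. A double mutant that does worse than either single tells you the systems cover for each other.
6. If supplies permit, run your neighbor's variant beside the one retaining only the manganese/zinc site. Equal concentrations give equal nominal zinc capacity, so a defect seen only with the former points to the freed metals.
7. To probe that explanation, hold zinc and protein constant, raise manganese and iron separately, and look for a widening defect. Interpret it cautiously, because these metals may also harm zinc-starved cells in other ways.

Use the wild-type values in your comparative project.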